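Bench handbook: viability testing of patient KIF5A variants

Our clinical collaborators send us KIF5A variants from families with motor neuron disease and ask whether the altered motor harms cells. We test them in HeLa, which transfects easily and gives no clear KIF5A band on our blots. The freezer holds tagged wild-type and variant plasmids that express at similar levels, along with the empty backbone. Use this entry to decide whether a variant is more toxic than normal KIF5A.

Most people would simply transfect the plasmids and compare survival. However, HeLa makes the paralog KIF5B. Extra wild-type motor could push their combined activity high enough to kill cells, so that a harmful variant looks no worse.

1. Blot for KIF5B and KIF5C, because only appreciably expressed paralogs need targeting.
2. Transfect control or paralog siRNA, starting at 7.5 nM, so depletion comes first. Choose a dose that leaves vector cells healthy.
3. After 24 hours, give each group vector, wild type or variant at 1 µg/mL. These six conditions reveal which toxicity depends on the paralog.
4. Incubate overnight, allow 24 hours of recovery, and measure viability and caspase activation. Blot parallel wells, since failed depletion or unequal expression would mislead.
5. Divide by the same-siRNA vector value to account for knockdown itself, then test the construct-by-siRNA interaction across independent experiments.

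The decisive pattern is wild type returning to baseline while the variant stays toxic, which supports a toxic gain of function. Evidence for such masking is narrow, so repeat with a second siRNA and confirm in patient-derived cells.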